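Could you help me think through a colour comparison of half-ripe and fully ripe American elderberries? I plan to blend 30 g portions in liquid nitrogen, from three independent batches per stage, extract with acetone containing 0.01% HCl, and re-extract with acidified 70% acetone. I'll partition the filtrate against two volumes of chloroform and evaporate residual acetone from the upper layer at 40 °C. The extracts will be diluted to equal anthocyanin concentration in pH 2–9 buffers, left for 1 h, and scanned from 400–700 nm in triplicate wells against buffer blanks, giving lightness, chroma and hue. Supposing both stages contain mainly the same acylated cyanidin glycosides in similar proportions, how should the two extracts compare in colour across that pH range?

Consider what an anthocyanin molecule meets along the way. Freezing and acidified acetone largely protect it from enzymes, and such weak acid at 40 °C should leave its acyl group attached. Chloroform removes chlorophyll and lipids, but the pigment stays in the upper layer with the sugars, acids, flavonols, chlorogenic acids and any browning products. Nothing afterwards separates them.

Those neighbours would matter little if both stages carried similar amounts per pigment molecule. However, anthocyanin accumulates steeply late in ripening, while many other phenolics are already abundant. As a rough estimate, half-ripe fruit could hold five- to tenfold less pigment, so matching anthocyanin concentration brings several times more of everything else into its wells.

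On entering buffer at pH 2–3, the molecule remains largely a red flavylium cation, strong enough to dominate the background. At pH 4–6, it mostly hydrates to colourless forms within minutes, since a single acyl group gives limited protection. Copigmentation may rescue some colour, but any yellow-brown background now shows through. At pH 7–9, it forms purple to blue quinonoidal species and begins to degrade. During the same hour, neighbouring phenolics ionise, absorb further into the visible and oxidise to brown products, whose quinone precursors can also attack the pigment. Buffer blanks subtract none of this.

I would therefore expect the extracts to differ despite their matching pigments. The ripe extract should run from red through pale pink to purple and blue. The half-ripe extract should be closest to it in strong acid, but yellower and duller as pH rises, tending to tan or olive, with more absorbance at 400–450 nm. That is a valid comparison of crude colourants. To compare the anthocyanins themselves, clean up a portion on C18, washing with acidified water and then ethyl acetate, check the final pH, and scan immediately and at 1 h. The colours should then move closer together.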